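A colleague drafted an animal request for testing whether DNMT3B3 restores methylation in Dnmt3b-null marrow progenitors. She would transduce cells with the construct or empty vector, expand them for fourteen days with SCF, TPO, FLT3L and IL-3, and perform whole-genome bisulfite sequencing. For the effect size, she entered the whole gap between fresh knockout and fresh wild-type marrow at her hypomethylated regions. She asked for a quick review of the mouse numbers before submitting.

Recalculate with half that effect size, which means roughly four times the mice, unless a pilot supports a larger effect. The draft assumes that vector-only cells will finish where they started. Dnmt3b-null progenitors still have DNMT3A, however, and recover some methylation during expansion, most likely because the cytokines sustain its expression. Her two arms will therefore finish closer together than she expects, and a real rescue could be missed.

Suppose, for illustration, that the fresh knockout mean M is 45% and the wild-type mean W is 85%. If culture closes a fraction f of 0.5, the control reaches C = M + f(W − M), or 65%. Even complete rescue then adds only 20 points. With variance unchanged, sample size scales by about 1/(1 − f)².

That value of f is the cautious end of a guessed range, 0.25 to 0.5. She can replace it by carrying empty-vector cells through all fourteen days and scoring her existing regions. In the final analysis, she should credit DNMT3B3 with (treated − C)/(W − C), taking C from controls harvested alongside it.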